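A weaker nuclear band after importazole treatment is easily blamed entirely on blocked nuclear import. Yet a protein expressed from a plasmid can dwindle in the cytosol too, possibly because its production also needs import. The band then exaggerates the transport defect.

Similarly, when a slow enzyme is followed through its consumption of fluorescent NADPH, the inhibitor indomethacin dims the fluorescence itself. Calculated activities can even turn negative, so the product must be measured directly. In both cases, the treatment reaches the means of measurement.

**Exercise**

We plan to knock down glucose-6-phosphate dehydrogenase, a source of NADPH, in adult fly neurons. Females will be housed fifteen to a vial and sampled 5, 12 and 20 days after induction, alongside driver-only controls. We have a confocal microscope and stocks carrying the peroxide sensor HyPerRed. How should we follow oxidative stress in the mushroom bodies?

**Solution**

Any encoded sensor would spend weeks inside the cells being disturbed. If the disturbance impairs it, signal falls whatever its target does. The knockdown corresponds to the two drugs, and HyPerRed to the band and the NADPH glow, so the most stressed brains could seem to contain the least peroxide.

Limited evidence shows that prolonged knockdown can indeed extinguish redox sensors while controls fade less, probably through redox imbalance. Therefore test every genotype at every age. Define background with sensorless brains, then try 600 µM peroxide followed by 10 mM pyruvate, starting doses borrowed from permeabilized larval tissue. Compare only ages at which all groups are visible and responsive. For day 20, reserve brains to stain for the lipid damage marker 4-hydroxynonenal, normalized to N-cadherin.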